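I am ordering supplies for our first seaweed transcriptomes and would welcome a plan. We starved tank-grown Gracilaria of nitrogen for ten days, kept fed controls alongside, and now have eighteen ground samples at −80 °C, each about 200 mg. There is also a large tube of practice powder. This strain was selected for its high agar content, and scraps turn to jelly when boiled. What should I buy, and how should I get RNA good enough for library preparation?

Buy silica RNA columns and use a fast guanidine lysis. High agar content makes CTAB with lithium chloride, or a kit sold for polysaccharide-rich plants, sound necessary, but both tend to yield poorly from agar producers. Plain columns should give you around four times the CTAB yield or better, usually with sounder RNA, probably because RNases are stopped at once and nothing needs precipitating. CTAB is mainly useful for browns, with their heavy phenolic load.

A regular plant kit will do. Alternatively, vortex each frozen sample for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Clear at 15,000 g for five minutes at room temperature. Add one volume of absolute ethanol to the supernatant and load it. Using one-minute spins at 8,000 g, bind, wash with 400 µL of 3 M sodium acetate, and wash twice with 500 µL of 70% ethanol. Dry at 13,000 g for five minutes, elute in 20 µL of water and apply DNase.

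Experience across species is limited, so first confirm sufficient yield and 28S/18S of at least 1.0 on three practice portions.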